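Dear student,

Seeing that nearly every Bacillus spore retains a plasmid's drug resistance, a hurried reader concludes that nearly every spore wears the fluorescent protein it encodes. Many stay dark. The protein must also be made, mature, assemble and remain attached, and nobody knows where things go wrong.

Pancreatic progenitors grown from stem cells can likewise display both accepted identity markers and still produce few insulin-making cells, possibly because they have drifted towards an intestinal identity. In both cases, passing an early test is mistaken for finishing. Now consider your plan.

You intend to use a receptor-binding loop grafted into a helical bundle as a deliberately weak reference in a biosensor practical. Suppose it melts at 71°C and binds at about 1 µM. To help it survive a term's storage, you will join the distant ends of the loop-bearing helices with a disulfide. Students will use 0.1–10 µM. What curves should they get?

Expecting the old curves means taking a stable fold as proof that the loop is already held properly, and an early success can conceal a later failure. Your melting curve is the resistance marker or identity stain, while binding geometry is the fluorescence or insulin. If few parent molecules have that geometry, the bridge could make your weak reference strong, and students might see near saturation throughout.

The spores and cells cannot tell us the size of that change. It is a particular finding, with little evidence behind it so far, that a distant scaffold disulfide can improve such a stable bundle's affinity more than tenfold, beating crosslinks beside the motif. It probably repositions the helices.

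So also make variants bridged near the graft junctions and from the loop to another helix, presuming none harmless. Measure each against the parent from 5 nM to 50 µM. Choose one that is still weak, and centre the class's twofold dilutions on its own KD.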